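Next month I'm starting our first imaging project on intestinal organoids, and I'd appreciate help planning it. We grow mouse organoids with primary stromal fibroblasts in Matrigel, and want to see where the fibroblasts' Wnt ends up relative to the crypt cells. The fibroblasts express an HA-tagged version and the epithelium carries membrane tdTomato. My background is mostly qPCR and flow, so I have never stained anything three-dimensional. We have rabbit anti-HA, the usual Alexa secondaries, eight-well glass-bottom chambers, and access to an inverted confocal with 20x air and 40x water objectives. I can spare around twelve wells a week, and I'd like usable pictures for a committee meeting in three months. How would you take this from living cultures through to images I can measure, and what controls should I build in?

Stain and image in the chambers, since harvesting destroys the fibroblasts' positions.

- Plate thin 15 µl Matrigel layers and grow for 2–3 days.
- Fix for 30 minutes in warm 4% PFA with 0.1% glutaraldehyde to preserve gel and protrusions. Quench with fresh 0.1% borohydride, checking tdTomato survives.
- Wnt may sit on thin protrusions that fixation can destroy while cell bodies still stain well. Compare membrane-labelled fibroblasts live and fixed. If protrusions vanish, try the fixative in cytoskeleton-stabilizing PEM buffer (PIPES, EGTA, magnesium).
- Block in 5% serum with 0.2% Triton. Incubate overnight each with anti-HA (1:500), then Alexa 647 secondary (1:500) plus phalloidin 488 and DAPI, washing for hours after each.
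- Take 40x water stacks at 0.5 µm steps and measure HA distances to crypt membranes.

Weekly, run six experimental wells and two each of untagged fibroblasts, no primary, and detergent-free staining for extracellular Wnt. Spend month one optimizing and confirming tagged Wnt induces Axin2 by qPCR, then collect three independent cultures.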